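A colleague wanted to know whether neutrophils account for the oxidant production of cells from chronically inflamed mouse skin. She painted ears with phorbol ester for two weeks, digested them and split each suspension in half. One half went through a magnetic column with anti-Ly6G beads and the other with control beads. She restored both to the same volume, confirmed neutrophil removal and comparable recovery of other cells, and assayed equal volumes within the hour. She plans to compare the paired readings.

The antibody met these cells only after they had left the mouse. Repeated injections of murinized anti-Ly6G can raise monocyte numbers in blood and inflamed skin, and such a rise calls for a second regimen that leaves them unchanged. A suspension has no marrow or circulation to supply extra monocytes, and assaying equal volumes avoids enriching the remaining cells in each well. Her usual removal and recovery checks are enough. She should subtract each depleted reading from its paired control and report the mean difference with a confidence interval, as planned.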